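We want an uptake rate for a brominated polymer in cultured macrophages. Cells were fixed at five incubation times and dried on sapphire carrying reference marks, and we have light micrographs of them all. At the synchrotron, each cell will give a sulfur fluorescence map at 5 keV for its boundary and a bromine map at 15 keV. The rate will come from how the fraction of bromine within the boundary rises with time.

That fraction is F = (bromine counts within the outline)/(total bromine counts), which assumes that both maps describe one shape.

For thin specimens, dose ∝ fluence × energy × mass energy-absorption coefficient. The coefficient falls roughly as 1/E³, so at equal fluence, 5 keV delivers about (15/5)², or roughly ten, times the dose. This may explain why even fixed, dried cells can shrink at 5 keV.

Suppose that scan moves material from position r, measured from the cell's centre, to sr, with s < 1. Bromine mapped afterwards appears at sr + d, where d is drift. Substrate marks remove d but leave s. Surface polymer then falls inside the earlier outline, inflating F and biasing the rate.

So record bromine first, on every cell, and sulfur last, with the shortest dwell that gives a clear edge. Register the maps and compare that edge with zinc from the first scan. If they differ by more than about a beam width, use the zinc or micrograph outline.

The shrinkage is unquantified and varies between laboratories, so check by photographing your cells before and after.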